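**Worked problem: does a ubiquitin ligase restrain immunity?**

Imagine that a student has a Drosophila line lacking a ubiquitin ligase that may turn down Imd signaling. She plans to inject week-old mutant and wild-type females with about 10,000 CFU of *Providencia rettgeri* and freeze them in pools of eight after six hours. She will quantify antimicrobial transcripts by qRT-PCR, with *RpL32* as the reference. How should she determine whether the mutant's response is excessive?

The standard approach is to compare Diptericin levels, but here it can overlook a real regulator. At this dose and time, females lacking Pirk or Pickle have no more *DiptA* or *DiptB* than infected wild type. Those genes may already be at their maximum, although that explanation is unproven. *Attacin D* (*AttD*) does rise above infected wild-type levels in both cases, so it should be her primary readout.

*Defensin* is a poorer alternative. After *P. rettgeri* it depends on Toll as well as Imd, and it reveals Pirk loss but misses Pickle loss, because Pickle represses only transcription driven by Relish alone. *AttD* depends only on Imd in this infection.

She should begin by adding a *pirk* mutant to the design. Results differ between laboratories, and this known derepressed line lets her check the readout in her own hands. For all three genotypes, she should collect infected and unchallenged pools on at least three days.

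Next, she should measure *AttD*, *DiptA*, *DiptB* and *RpL32* in each cDNA. With primers of near-perfect efficiency, the calculation is as follows.

ΔCt = Ct(target) − Ct(*RpL32*)

Relative expression = 2^−[ΔCt(sample) − mean ΔCt(infected wild type)]

Infected wild type then equals one, and hyperactivation appears as a value reproducibly above one. The unchallenged pools show whether expression is already raised without infection.

She should read the control before the candidate. *AttD* ought to exceed one in the infected *pirk* mutant, and if the Diptericins do too, she should keep them alongside it. If no transcript does, she must change the time, dose or transcript before trusting a negative result.

With the control working, unchanged transcripts in the ligase mutant mean that she has detected no hyperactivation under these conditions. Raised *AttD* calls for a rescue or deficiency test, since genetic background can distort a single transcript. If that test confirms the increase, she should conclude that the ligase restrains the response, whatever the Diptericins show.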